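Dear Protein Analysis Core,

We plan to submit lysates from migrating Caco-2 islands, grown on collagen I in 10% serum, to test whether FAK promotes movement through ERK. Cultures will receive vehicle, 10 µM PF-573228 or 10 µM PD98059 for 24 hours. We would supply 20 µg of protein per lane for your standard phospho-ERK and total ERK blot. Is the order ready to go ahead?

Dear colleagues,

Your design asks one late measurement to represent a whole day of inhibition. Signaling networks readjust while a drug is present, and their outputs can return to baseline or pass it. An endpoint cannot distinguish a signal that rose from the outset from one that fell and then rebounded.

Your two drugs could give exactly those two histories. Both lanes might be darker than vehicle, inviting the conclusion that neither compound worked. The MEK inhibitor PD98059 can halve phospho-ERK at one hour in these cells, yet leave it above control the next day.

The FAK inhibitor can raise it from the first hour. With PF-573228 in Caco-2 cells, expect phospho-ERK to be elevated early and roughly doubled at 24 hours, alongside lower FAK phosphorylation and slower migration. Experience elsewhere is inconsistent, with some systems showing a drop and others no change, so please confirm the pattern in your cultures.

We suggest adding one-hour lysates for all three treatments, and ordering FAK-pY397 and total FAK on every sample. We will report each phospho/total ratio relative to vehicle from the same harvest, using pY397 as the evidence of FAK inhibition. If ERK does overshoot, send us a dose series and samples from an unrelated FAK inhibitor or a knockdown before attributing the rise to feedback.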